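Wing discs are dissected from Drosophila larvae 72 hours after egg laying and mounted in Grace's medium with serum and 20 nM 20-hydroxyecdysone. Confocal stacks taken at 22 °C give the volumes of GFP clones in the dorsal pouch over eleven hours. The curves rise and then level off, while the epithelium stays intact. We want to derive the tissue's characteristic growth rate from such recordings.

Add adenosine deaminase (ADA) at 8.3 ng/ml from dissection, and record new curves before fitting a growth limit. The reason follows from what generates the volumes.

A clone grows as dV/dt = g(t)V, so its mean rate over an interval is ln(V₂/V₁)/(t₂ − t₁). As a simple model, write g(t) = g₀(t)m(t), where g₀ is the tissue's own rate and m is the fraction that the medium permits. Volumes reveal only the product. A falling g₀ and a falling m can therefore give identical curves, however many clones you measure.

To separate them, change the medium. Low-ecdysone medium was developed mainly for older discs, and extracellular adenosine, which larvae clear with secreted deaminases, can inhibit proliferation. Give sibling discs either vehicle or ADA (41.5 µl of a fresh 10 µg/ml dilution per 50 ml), then compare late hourly rates and mitoses.

Longer growth with ADA shows that the plateau involved m, without proving that adenosine caused it. The reported benefit is qualitative, so this check matters. Consider insulin, oxygen and compression if ADA fails. Methoprene reportedly adds nothing.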